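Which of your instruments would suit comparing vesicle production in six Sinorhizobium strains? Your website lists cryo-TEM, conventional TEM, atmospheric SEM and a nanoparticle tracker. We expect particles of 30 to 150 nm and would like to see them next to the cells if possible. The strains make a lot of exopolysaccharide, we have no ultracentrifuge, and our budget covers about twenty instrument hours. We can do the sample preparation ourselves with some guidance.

Use the nanoparticle tracker for the comparison and conventional TEM to see vesicles beside the cells. Allow about ten tracker hours for three independent cultures per strain plus blanks, seven for negative-stain TEM, and three for repeats. Cryo-TEM gives the best proof of a membrane, so spend any spare hours there on one key strain. Atmospheric SEM would struggle with your smallest particles.

You can manage without an ultracentrifuge. Harvest 50 mL cultures at the same growth phase, pellet the cells at 10,000 g for 20 minutes, and filter the supernatant at 0.45 µm. Concentrate it in a 100 kDa centrifugal filter, then run a small size-exclusion column. Dilute to 20 to 100 particles per frame, keep tracker settings constant, and normalise to culture density. Process uninoculated medium identically.

Exopolysaccharide is the main risk, since it clogs filters, copurifies and registers as particles. Avoid mannitol-rich or nitrogen-limited media, harvest before stationary phase, and dilute viscous supernatants. Try your most mucoid strain first.

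For TEM, apply both whole culture and purified fractions to glow-discharged carbon grids, which can be stained with 1 to 2% uranyl acetate. The tracker misses many vesicles below about 70 nm, so check the strain ranking against TEM and an FM4-64 membrane dye assay on a plate reader.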